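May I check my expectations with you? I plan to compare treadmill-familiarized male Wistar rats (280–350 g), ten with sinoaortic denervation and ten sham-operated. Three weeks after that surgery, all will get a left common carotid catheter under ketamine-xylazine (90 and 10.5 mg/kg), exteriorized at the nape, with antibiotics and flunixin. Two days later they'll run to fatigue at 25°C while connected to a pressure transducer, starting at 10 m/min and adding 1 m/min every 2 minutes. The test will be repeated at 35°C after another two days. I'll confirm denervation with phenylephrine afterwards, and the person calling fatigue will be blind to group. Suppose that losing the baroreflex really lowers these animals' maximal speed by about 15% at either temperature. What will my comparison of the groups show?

The main thing to check is whether the catheter costs both groups the same. Two days after anaesthesia and neck surgery, the rats may run somewhat below their best, but a shared proportional penalty leaves a 15% difference intact. To mislead you, it would have to fall unequally. Denervated rats have labile pressure and might tolerate a tied carotid less well, but rats generally have good collateral flow through the other carotid and the vertebral arteries. Two days is also a usual recovery period for this catheter. An extra penalty approaching your effect seems unlikely in animals that have regained their weight and move normally.

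The catheter also makes your shams slightly less than intact, because tying the left common carotid blunts input from that sinus. This wouldn't cancel, since the denervated rats have no input left to lose. However, the right sinus and aortic receptors remain, so the shams should keep most of their reflex. Any narrowing of the gap should be small, and giving phenylephrine to both groups will confirm the separation.

Finally, sinoaortic denervation usually removes carotid chemoreceptor input too, which the shams retain. That would matter considerably in hypoxia, but after three weeks of recovery and in room air, it is unlikely to account for much of a 15% speed difference.

I'd expect your comparison to show the denervated rats reaching a maximal speed roughly 15% below the shams at both temperatures. For illustration, if shams reach 24 m/min at 25°C, denervated rats should reach about 20–21 m/min and stop around seven minutes sooner. Both groups will probably be slower at 35°C, with a similar proportional gap and a smaller absolute one. Because the hot run always comes second, the temperature difference includes any effect of order and recovery, but the group comparison on each day stands.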